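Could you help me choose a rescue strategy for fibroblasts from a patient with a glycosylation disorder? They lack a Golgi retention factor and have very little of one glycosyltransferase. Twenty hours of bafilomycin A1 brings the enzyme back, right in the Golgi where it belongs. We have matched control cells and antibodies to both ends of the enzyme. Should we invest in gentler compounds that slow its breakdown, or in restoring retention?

First establish where the enzyme is lost. Extended bafilomycin treatment seems able to stop proteins leaving the Golgi, so your images may show trapping. A compound that only slows digestion could leave the enzyme sitting uselessly in lysosomes.

1. Culture patient and control cells free of bafilomycin. Treat half of each with E64d, leupeptin and pepstatin A over the 24 hours preceding collection. Otherwise, too little enzyme may survive to show that it arrived.

2. Recover lysosomes magnetically from detergent-free postnuclear supernatants, after 24 hours of dextran-coated magnetite uptake and 24 hours of chase. Verify that Golgi and ER contamination is low.

3. Probe with both antibodies, relative to LAMP2. Take long exposures for small tail fragments, since imaging can miss digested enzyme.

4. Stain matching coverslips to see where the protected enzyme accumulates.

If patient lysosomes contain surplus enzyme and fragments, or a surplus appears with inhibitors, prioritize retention. If neither happens, keep both options open, because the inhibitors don't expose delivery in every cell type. Trapping itself remains an inference from staining.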